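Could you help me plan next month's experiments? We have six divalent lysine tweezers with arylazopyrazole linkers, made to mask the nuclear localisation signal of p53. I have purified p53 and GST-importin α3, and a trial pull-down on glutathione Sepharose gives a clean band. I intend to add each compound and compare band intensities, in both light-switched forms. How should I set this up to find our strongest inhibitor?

Order a Cy5-labelled peptide spanning the signal and compare them by fluorescence anisotropy. These tweezers can adsorb to your resin, so good inhibitors may look inactive while a nonsticky one wins.

First titrate importin into 50 nM peptide in PBS to obtain the uninhibited KD. Then preincubate fresh peptide with each tweezer at 20 µM, if soluble, after irradiation at 520 nm for E or 365 nm for Z. Titrate again, using importin stock containing matching peptide and tweezer concentrations. Keep that order and standardise timing, since an established tight complex may resist displacement.

Fit r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F), where S = F + x + KD. F is total peptide, x is total importin, and r0 and rmax are the free and saturated anisotropies.

Rank by fold increase in apparent KD. Extend curves that lack a plateau, and call unresolved candidates tied. Check intensity, free dye and aggregation for artefacts. Reserve pull-downs for compounds that neither stain bait-free beads nor make them retain p53.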